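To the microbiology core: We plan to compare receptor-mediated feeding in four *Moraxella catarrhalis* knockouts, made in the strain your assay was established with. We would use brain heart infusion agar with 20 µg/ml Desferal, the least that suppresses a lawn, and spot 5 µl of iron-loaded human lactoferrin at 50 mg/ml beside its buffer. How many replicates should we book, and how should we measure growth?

Reply: Iron in the buffer is the usual concern, but your buffer spots will reveal that.

You are reading receptor activity from growth alone, which misleads whenever a second supply route can feed the cells. With transferrin at this Desferal level, even cells without the receptor grow fully, probably on iron that the protein releases. That requires a protein which lets enough iron go. Lactoferrin grips it more tightly, and in this strain and medium, growth on it already requires the receptor LbpA at 20 µg/ml. Your patches will therefore report receptor-dependent feeding.

Keep your plates as planned and book five or six replicates per strain, including the parent. Spread 100 µl of log-phase culture at OD600 0.05, without prior iron starvation. After growth, resuspend each patch in 1 ml of buffered saline, read OD600, and compare each knockout with the parent.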